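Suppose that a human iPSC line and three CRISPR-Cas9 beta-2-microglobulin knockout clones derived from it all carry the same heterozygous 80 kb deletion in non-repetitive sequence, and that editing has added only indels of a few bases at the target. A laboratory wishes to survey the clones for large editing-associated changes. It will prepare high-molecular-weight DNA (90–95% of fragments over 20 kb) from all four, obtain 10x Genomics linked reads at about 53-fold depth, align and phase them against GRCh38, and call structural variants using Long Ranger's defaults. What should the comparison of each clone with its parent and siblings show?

Relative to GRCh38, all four genomes contain the same 80 kb deletion, while the editing indels are far too small to register as structural variants. The question is whether the measurement could make these equivalent genomes look different.

One possibility is that the deletion is missed in the parent and so appears new in a clone. At 53-fold depth, however, coverage should fall to about 26-fold across 80 kb of mappable sequence, with loss of heterozygosity and excess barcode sharing between the flanks. The molecules need not be 80 kb long, because on the deleted chromosome the flanks are adjacent and ordinary molecules span the junction. The event is comfortably within Long Ranger's range for large variants, and a miss would require a much poorer library than described. Reported breakpoints may differ slightly, so calls should be matched by overlap.

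Another possibility is that chance barcode sharing, uneven coverage or misalignment creates clone-specific deletions. Some discordant calls are likely in any genome-wide list, especially near segmental duplications and assembly gaps or among low-confidence candidates. To mimic a convincing large deletion, though, an artefact would have to produce both a sustained halving of depth and a matching junction signal on one haplotype, in only one sample. That is unlikely in unique sequence at this depth, and inspecting the same interval in all four lines should resolve most stray calls.

The comparison should therefore show the heterozygous 80 kb deletion in the parent and all three clones, identifying it as pre-existing, along with the line's other inherited variants. It should show no well-supported large change specific to a clone or attributable to editing. The B2M edits should appear only in the small-variant calls or the reads at the target.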